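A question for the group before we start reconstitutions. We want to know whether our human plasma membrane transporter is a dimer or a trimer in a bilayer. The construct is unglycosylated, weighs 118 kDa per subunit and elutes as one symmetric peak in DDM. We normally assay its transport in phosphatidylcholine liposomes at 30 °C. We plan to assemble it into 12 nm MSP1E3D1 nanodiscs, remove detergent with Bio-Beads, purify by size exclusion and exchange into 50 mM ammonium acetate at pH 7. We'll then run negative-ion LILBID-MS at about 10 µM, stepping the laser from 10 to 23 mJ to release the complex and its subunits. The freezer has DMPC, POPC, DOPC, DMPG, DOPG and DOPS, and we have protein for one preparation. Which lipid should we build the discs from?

Negative-ion detection makes PG or PS tempting, but the protein and scaffold can carry negative charge themselves, so an anionic bilayer is not a requirement. Pure PG would be a poor imitation of a human plasma membrane, and pure PS would greatly exaggerate its charge. Either could alter subunit association, whereas phosphatidylcholine is already known to support this protein's transport.

Retained lipid could broaden the peaks, which might favour choosing whichever lipid strips most cleanly. That matters greatly for small subunits, but here the dimer is 236 kDa and the trimer 354 kDa, and there are no glycans to blur them. Even a dimer retaining two scaffolds of roughly 30 kDa each would need about 75 phospholipids to imitate a bare trimer. Such an adduct should shift and shed components as the laser energy rises, so the planned series addresses this ambiguity.

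Among the phosphatidylcholines, DMPC makes tidy discs, but its short chains form a thin bilayer and its transition near 24 °C lies close to handling temperature. DOPC is fluid and workable, but POPC is also fluid and better resembles the usual mammalian pairing of one saturated and one unsaturated chain.

The remaining way to obtain a clean but misleading spectrum is for the number of subunits in a disc to reflect the assembly process. Unassociated subunits might share a disc, or a 12 nm disc might disfavour a bulky trimer. The symmetric DDM peak suggests one starting species without identifying it, and the total mass does not reveal the membrane footprint. Neither risk is established, and changing the headgroup would cure neither. A spectrum of the starting material would, however, show cheaply whether reconstitution had changed the apparent stoichiometry. Agreement would be reassuring, while disagreement would leave a bilayer effect and a disc artefact to be distinguished.

The discs should be built from POPC, with scaffold and lipid in excess to discourage chance sharing and a few microlitres of the DDM sample reserved for comparison by LILBID. Confidence in the lipid choice is fairly high, since it preserves the functional headgroup and the mass difference is generous.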